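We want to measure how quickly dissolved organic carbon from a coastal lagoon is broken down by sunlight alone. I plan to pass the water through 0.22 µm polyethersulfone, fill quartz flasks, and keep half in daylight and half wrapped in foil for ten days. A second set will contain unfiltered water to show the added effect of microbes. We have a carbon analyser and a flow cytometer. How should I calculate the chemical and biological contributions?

Your filtered flasks will contain microbes too, so their carbon loss cannot simply be assigned to chemistry. Budget for about a tenth of the lagoon's prokaryotes at the outset. They will be small cells with a different taxonomic makeup, and they can multiply over ten days.

Begin with a pilot using your intended membrane and volume. Calculate passage as f = filtrate count / whole-water count, with the cytometer threshold low enough to detect dim cells. The default has limited support across habitats, so use your own value once you have it.

Next, refilter through rinsed 0.1 µm membranes and recount. Some bacteria pass these as well, so count the light and dark flasks at the start, during incubation and at the end.

If cells remain negligible, estimate photochemical loss as the carbon lost in light minus that lost in darkness. If they grow, report a combined effect, because sunlight can change microbial consumption and the dark control will not cancel it. Likewise, subtracting filtered from unfiltered losses could understate the biological contribution.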